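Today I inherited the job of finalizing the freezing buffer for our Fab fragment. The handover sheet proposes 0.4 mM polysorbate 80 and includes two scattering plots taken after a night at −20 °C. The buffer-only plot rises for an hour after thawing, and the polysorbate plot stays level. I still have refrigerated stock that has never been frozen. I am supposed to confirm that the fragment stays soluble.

The dose is plausible, since this much polysorbate helps some proteins, but I can't sign off on plausibility. If the Fab clumped overnight and the surfactant merely halted further growth, I would also see a level plot. It doesn't demonstrate even partial rescue.

I'll freeze samples with 0, 0.2, 0.4 and 0.8 mM, then thaw and ultracentrifuge them. Dividing each blank-corrected supernatant absorbance by that of matched refrigerated stock, and subtracting from one, gives the fraction precipitated. I'll approve a dose with no loss. If none qualifies, I'll try adding sucrose and measure again.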